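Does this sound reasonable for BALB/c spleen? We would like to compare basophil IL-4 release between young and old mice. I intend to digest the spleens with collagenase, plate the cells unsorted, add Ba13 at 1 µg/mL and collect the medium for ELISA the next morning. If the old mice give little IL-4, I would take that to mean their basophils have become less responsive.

Make sure your stimulus works before interpreting a low reading. In unsorted collagenase digests of naive C57BL/6 lung, that dose of Ba13 leaves IL-4, oncostatin M and LIF at control levels, yet the anti-FcεRIα antibody MAR-1 at 1 µg/mL induces all three. A preparation can thus look inert while being quite able to respond. Not all labs get the same result, and Ba13 does activate other basophil preparations, so your strain and tissue need their own check.

Take one young spleen digest and set up MAR-1 at 1 µg/mL, Ba13 at 1 µg/mL and something higher, and matching isotypes. Read IL-4 at 3 hours. In lung, the MAR-1 response is already present then, and background is lower than at 24 hours.

You can keep Ba13 at a dose that beats its isotype. Should neither antibody work, look at basophil counts, viability and the ELISA. Run the age comparison with a stimulus that passes, giving each age its own unstimulated and isotype wells, and include basophil depletion before crediting the IL-4 to basophils.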